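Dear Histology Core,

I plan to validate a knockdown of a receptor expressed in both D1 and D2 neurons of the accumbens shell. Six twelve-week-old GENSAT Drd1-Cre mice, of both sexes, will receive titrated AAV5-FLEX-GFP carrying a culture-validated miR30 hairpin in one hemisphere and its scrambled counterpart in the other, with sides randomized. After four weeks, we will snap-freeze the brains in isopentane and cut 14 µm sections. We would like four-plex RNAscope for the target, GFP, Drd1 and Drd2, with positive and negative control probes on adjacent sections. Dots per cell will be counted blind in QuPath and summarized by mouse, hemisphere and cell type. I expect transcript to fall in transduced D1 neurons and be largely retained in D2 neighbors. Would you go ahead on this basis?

Each target dot represents a stretch of RNA available for hybridization, so I am asking what besides knockdown could remove dots, and what could preserve them despite it.

Poor RNA preservation or viral toxicity could lower the count. However, the control probes check tissue quality, the virus is titrated, and the scrambled hemisphere shares the surgery, GFP expression and processing. Drd1 and Drd2 signals would also help reveal a general decline. If the hairpin did nothing, transduced D1 cells should look alike on both sides, so failure would be recognizable. Nuclear transcripts and cleavage fragments could make knockdown look incomplete, but a hairpin that promotes RNA degradation should still lower the total.

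I next consider cell identity. A transgenic Cre driver need not mark every D1 neuron or spare every D2 neuron, and some shell neurons express both markers. Your panel identifies those cells directly, without assuming that GFP means D1. The GFP probe might also detect vector DNA in cells without recombination, but sparse nuclear spots should look quite different from abundant expressed transcript, and neighboring D2 cells show that background. Any meaningful leak of hairpin activity should appear as reduced target in D2 cells relative to the scrambled side.

Closely packed cells in 14 µm sections can have dots assigned to the wrong neighbor. That would mostly blur the difference between cell types, and is unlikely to manufacture a selective loss on one side. Spread across the midline is also unlikely to be substantial with titrated local injections, and would tend to shrink the contrast. Snap-freezing may compromise GFP fluorescence, but you are detecting its RNA. Finally, your prediction concerns transcript, so the absence of a protein measurement does not undermine it.

I would go ahead as planned. I am fairly confident that this design can distinguish selective knockdown from no effect or loss in both populations, with the main remaining risk being a modest underestimate of the reduction.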